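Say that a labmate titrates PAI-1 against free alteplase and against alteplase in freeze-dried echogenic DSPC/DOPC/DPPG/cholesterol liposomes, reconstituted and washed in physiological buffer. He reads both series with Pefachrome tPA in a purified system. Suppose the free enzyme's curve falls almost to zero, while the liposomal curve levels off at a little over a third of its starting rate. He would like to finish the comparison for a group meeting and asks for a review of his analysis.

Most people would first add more PAI-1, or subtract the plateau as a baseline. Both moves treat the most useful part of the curve as a fault. The free alteplase shows that the inhibitor works, and these liposomes shield some tPA from PAI-1 while it continues to cleave Pefachrome. Roughly 35–40% of intact activity is expected to be shielded after washing. Simply comparing intact and lysed samples would count that activity as external.

The deciding test is whether the plateau collapses when detergent precedes the inhibitor.

1. He should bring liposomal and free alteplase to the same concentration, 3–5 µM, in 20 mM HEPES, 130 mM NaCl, pH 7.4, without fibrin.
2. Each is divided among four tubes of equal final volume. A receives buffer, B a twofold molar excess of PAI-1, C 0.5% Triton X-100, and D Triton and then PAI-1. Each treatment lasts five minutes at room temperature.
3. All tubes are diluted 40-fold, and then serially, in buffer with 1 mg/mL BSA.
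4. He then adds 100 µL of each to 100 µL of 2 mM Pefachrome tPA and records initial slopes at 405 nm.
5. If D remains high or the free control resists PAI-1, he should correct lysis or inhibition before continuing.
6. He should divide liposomal C by free alteplase's C/A and compare the result with liposomal A, since laboratories do not all find the same increase on lysis.

If corrected C is clearly greater, the first calculation to try is 100 × [1 − (A − B)/corrected C], although it lacks validation. If not, he should use **100 × B/A** and show the background, 100 × D/C, next to it. With B well above a low D, he should keep the plateau in his figure and label it as shielded alteplase.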